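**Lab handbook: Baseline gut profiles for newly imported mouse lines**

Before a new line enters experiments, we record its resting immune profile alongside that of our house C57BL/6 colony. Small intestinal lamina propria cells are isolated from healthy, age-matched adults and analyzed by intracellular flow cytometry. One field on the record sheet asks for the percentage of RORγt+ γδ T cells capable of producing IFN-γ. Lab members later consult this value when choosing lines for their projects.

Prime with IL-23 for 3 hours before adding PMA, ionomycin and monensin. Without priming, a normal line will appear to have almost no IFN-γ producers in this gate, whether you activate with PMA/ionomycin or anti-CD3.

1. Divide each preparation among three wells of complete medium at 37°C. One receives the full stimulation, one receives only monensin to define background, and one receives PMA/ionomycin with monensin to show the unprimed response.
2. Add mouse IL-23 to the first well at a final 40 ng/mL and incubate for 3 hours without transport inhibitor. Do not substitute IL-12. It reveals a similar frequency of IFN-γ single producers but fewer IL-17A/IFN-γ double producers, which lowers the total and distorts the profile. The likely reason is that these cells retain their IL-23 receptor after gaining Tbet.
3. Add PMA (50 ng/mL final), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) to the appropriate wells. Incubate for 3.5 hours so that cytokine accumulates inside the cells.
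4. Wash in cold PBS, stain for viability and surface markers, then fix, permeabilize and stain RORγt, IFN-γ and IL-17A. Both cytokines are needed to distinguish the responders.
5. Calculate 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells, and subtract the monensin-only percentage. Enter both subsets and the stimulus on the sheet, since the value depends on the conditions.
6. Before recording a line as negative, verify IL-23 activity and Tbet expression. IL-17A can appear even when priming fails. The IFN-γ response requires Tbet, so Tbet-deficient cells are a useful negative control.

These doses and times work but have not been optimized. Support for the advantage over IL-12 is modest, and a fourth well primed with IL-12 at 20 ng/mL lets you check it. Validate separately before using this entry for lymph nodes, RORγt− cells, infected tissue or human samples.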